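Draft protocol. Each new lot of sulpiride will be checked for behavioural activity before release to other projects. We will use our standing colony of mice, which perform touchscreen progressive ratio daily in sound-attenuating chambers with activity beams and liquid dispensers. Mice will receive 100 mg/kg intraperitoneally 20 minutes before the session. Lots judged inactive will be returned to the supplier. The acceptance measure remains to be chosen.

Comments. This protocol looks for a drug effect in animals that are expert at their task, which makes the choice of measure decisive. When dopamine blockade is marginal, an established response to a cue may continue unchanged even as undirected movement diminishes. Extensive training is probably what shields it.

Breakpoint would be the natural acceptance measure, with collection latency as a backup, but both come from the established routine. Sulpiride also enters the brain poorly, and after only 20 minutes a perfectly good lot may shift neither. You would be returning sound material.

Spontaneous activity can reveal an effect under these conditions when performance does not. The evidence for its size is thin, so confirm it in your colony before fixing a cutoff.

1. Run a trusted lot and the new lot, each with its own vehicle sessions.
2. Divide front and rear beam counts by session duration, and analyse them separately.
3. Check that the trusted lot lowers both rates. A fall approaching 30% is a rough expectation.
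4. If you also require a breakpoint effect, pilot a 40-minute delay before increasing the dose.
5. Accept a new lot as behaviourally active if it lowers beam rates comparably, even with breakpoint and latencies unchanged.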